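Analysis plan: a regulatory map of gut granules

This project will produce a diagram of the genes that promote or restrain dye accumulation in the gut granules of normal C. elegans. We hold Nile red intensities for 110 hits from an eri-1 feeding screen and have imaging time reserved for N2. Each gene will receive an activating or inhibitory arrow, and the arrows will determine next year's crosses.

No arrow will be assigned from eri-1 data alone. Although we expect many effects merely to weaken in N2, we also predict a few reversals, possibly large, and each would put a wrong arrow into the map.

We will image stage-matched animals of both strains together, with pgp-2 and glo-3 as low-signal controls. Effects will be log2 ratios to each strain's own empty vector, tested two-sided. Genes will be recorded as retained, weakened, unresolved or reversed. The last class requires confidence intervals on opposite sides of zero and an independent repeat.

Retained and weakened genes will receive provisional arrows, while unresolved genes will remain unsigned. Reversed genes will stay in the study, and their images will be checked for arrest, small size and gut damage. We will then dilute their RNAi bacteria with empty-vector bacteria in eri-1. Recovery of the N2 direction will point to knockdown depth. Failing that, we will compare intestinal and neuronal knockdown, since enhanced RNAi reaches additional tissues.

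Neither explanation is established, so these genes will receive arrows only after a mutant or tissue-specific rescue supports one.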